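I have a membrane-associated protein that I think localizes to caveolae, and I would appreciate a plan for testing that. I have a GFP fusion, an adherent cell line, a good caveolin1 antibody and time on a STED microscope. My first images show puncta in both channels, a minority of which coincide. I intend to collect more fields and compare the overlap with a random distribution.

Before collecting more, change the staining so that every sample shows your protein, caveolin1 and clathrin together. Clathrin structures often border caveolae closely enough that STED blends a protein on their rims into the caveolar spot. This can make about one caveola in five look positive, as can real binding to a subset. Random distributions and uniform membrane controls lack this adjacency, so they cannot separate the explanations.

Start by unroofing to clear away cytosol and vesicles. Place the cells in 30 mM HEPES (pH 7.4), 70 mM KCl, 5 mM MgCl2 and 3 mM EGTA, spray them with 2% paraformaldehyde from a 19-gauge needle, and postfix with 4% paraformaldehyde.

Detect your fusion with an Atto647N anti-GFP nanobody, caveolin1 with a rabbit antibody and Alexa594, and clathrin heavy chain with a mouse antibody and Alexa488. Use 775 nm depletion for the first two and 592 nm for the last. To calibrate scoring, prepare matching samples with cavin1, which is caveolar, and dynamin2, which associates with clathrin.

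Next, judge caveolae one at a time. A positive has signal above background within about 75 nm of its center, and occupancy is positives divided by the total. Assess clathrin structures too, rims included.

Give most attention to occupancy near clathrin versus far from it. Put the boundary one caveolar radius plus your resolution from the clathrin edge, usually 100–150 nm. That choice rests on reasoning alone, so check that moving it preserves your answer.

Then align about 100 caveolae and compare averaged radial profiles for your protein and caveolin1, checking individual spots for a subset that averaging hides.

Accept the localization if signal follows caveolae, survives away from clathrin, and exceeds chance and dynamin2. Verify it by staining the endogenous protein, and take ambiguous results to correlative platinum replica electron microscopy. Finding nothing would not exclude fleeting, sparse or washed-off binding.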